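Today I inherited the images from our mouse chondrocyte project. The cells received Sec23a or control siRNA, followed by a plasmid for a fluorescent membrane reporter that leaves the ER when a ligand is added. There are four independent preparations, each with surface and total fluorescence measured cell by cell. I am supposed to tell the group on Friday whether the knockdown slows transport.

Transiently transfected cells carry very different cargo loads, and a partial loss of export capacity shows mainly under heavy load. Sec23b might cover the modest expressers, so a single average could mislead me.

I will keep the healthy bright cells and score transport as surface over total fluorescence, both background-corrected. For each preparation, I will let the control's top fifth define high expression, divide the remainder into low and medium, and use those limits for both siRNAs. I will present knockdown-to-control ratios of median transport for all three classes, committing now to high as my main test.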